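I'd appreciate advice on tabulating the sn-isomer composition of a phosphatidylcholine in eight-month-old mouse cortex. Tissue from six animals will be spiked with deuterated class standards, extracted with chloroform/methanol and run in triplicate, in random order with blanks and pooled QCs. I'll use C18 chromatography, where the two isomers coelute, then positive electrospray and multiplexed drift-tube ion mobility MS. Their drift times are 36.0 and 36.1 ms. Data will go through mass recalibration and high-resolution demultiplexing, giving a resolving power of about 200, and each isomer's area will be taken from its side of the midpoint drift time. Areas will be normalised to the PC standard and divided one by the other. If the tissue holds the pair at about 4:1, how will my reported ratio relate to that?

Let's draw what the detector sees. The isomers share a mass and a retention time, so only arrival time distinguishes them. At 36 ms, a resolving power of 200 gives a width at half height of 0.18 ms, while the centres are just 0.10 ms apart. We get one slightly lopsided peak with no valley.

How much signal crosses our dividing line? For roughly Gaussian peaks, the standard deviation is 0.18/2.355, or about 0.076 ms. The midpoint lies 0.05 ms, or 0.65 standard deviations, from each centre, so about 26% of each isomer lands on the wrong side. Starting with 80 and 20 units, the major side collects about 59 plus 5, and the minor side about 21 plus 15. That gives roughly 1.8:1.

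Now let's remove the minor isomer entirely. We would still assign it 26% of the signal and report about 2.9:1, so even a pure compound could not read as high as 4:1. The class standard cancels when we divide the areas, and pooled QCs would simply reproduce the bias.

We might also worry about unequal ionisation, but coeluting PC isomers share a headgroup and matrix, so that difference should be small beside the overlap.

We should therefore expect a true 4:1 to be reported as about 1.8:1, with the minor isomer inflated from 20% to about 35%. To recover the composition, we could fit two peaks with centres and shapes fixed from standards of known isomeric purity, and validate on known mixtures. That needs very stable drift alignment, since a 0.01 ms shift moves the apparent share by roughly four percentage points. An sn-specific method, such as collision-induced followed by ozone-induced dissociation, would be more secure for the table.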